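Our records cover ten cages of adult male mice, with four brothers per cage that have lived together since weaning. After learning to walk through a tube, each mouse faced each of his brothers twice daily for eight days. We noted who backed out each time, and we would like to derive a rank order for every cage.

Each contest samples the probability p that one mouse displaces another. Ranking makes sense when a lasting relationship holds p away from one half. That premise is doubtful for singly housed strangers meeting only in the tube, which may need home-cage encounters first. These brothers have shared a territory since weaning, so their relationships have had time to form, and ordinary scoring applies.

If a mouse wins w of m contests against one brother, w/m estimates p. Adding his three estimates gives his expected wins per round robin, between zero and three. Since all pairs met equally often, sorting by total wins gives the same order.

Rank each round robin by wins, then, and accept an order that holds for at least four in succession. With independent contests, winners repeat with probability p² + (1−p)², so the chance benchmark at p = 0.5 is one half. Findings on rank stability vary among laboratories, so check each cage against that benchmark. No staged encounters are needed.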